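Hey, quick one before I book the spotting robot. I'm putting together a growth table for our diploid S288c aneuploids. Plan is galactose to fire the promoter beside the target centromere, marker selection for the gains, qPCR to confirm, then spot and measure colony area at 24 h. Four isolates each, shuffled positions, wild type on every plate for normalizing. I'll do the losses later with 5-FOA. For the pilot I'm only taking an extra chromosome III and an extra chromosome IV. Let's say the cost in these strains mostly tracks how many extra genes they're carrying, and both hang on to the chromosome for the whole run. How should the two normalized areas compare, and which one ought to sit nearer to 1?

Let's start with the gene counts. Chromosome III carries roughly 170 genes and chromosome IV roughly 800. Each goes from two copies to three, so we add four to five times as many genes with IV.

Could the background upset that comparison? Defective SSD1 makes strains such as W303 unusually sensitive to extra chromosomes, but S288c has a functional allele, shared here by both trisomes and the wild type. We might get milder costs than in W303, but we have no reason to expect a reversal, especially given that cost tracks gene number. Chromosome III also adds a mating-type locus, but the cells still express both a and alpha information and behave as nonmating diploids.

Now let's consider what the camera sees. It measures the footprint of a spot, which reflects droplet spread and inoculum as well as growth, and it misses thickness. If neither chromosome cost anything, comparable inocula would give us two values near 1. We could also get that from very dense spots that become confluent early. With dilute, matched spots still growing at 24 hours, though, we expect area to compress the difference somewhat while preserving its order. That could hide the small cost of III, but is much less likely to hide the cost of IV. Shuffling and the wild type on each plate take care of most position and plate effects.

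So we expect the extra-III strain to have the larger normalized area and sit nearer to 1, possibly indistinguishable from wild type, with the extra-IV strain clearly lower. We shouldn't expect the area deficits to follow the gene ratio exactly, because area isn't linear in growth rate. Go ahead and book the robot.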